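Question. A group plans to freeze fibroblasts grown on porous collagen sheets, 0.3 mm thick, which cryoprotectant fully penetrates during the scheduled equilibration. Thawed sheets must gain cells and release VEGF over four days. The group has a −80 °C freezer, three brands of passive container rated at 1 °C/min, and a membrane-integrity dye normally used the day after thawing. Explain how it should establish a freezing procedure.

Model answer. Poor cryoprotectant access, the usual concern with tissue constructs, is excluded because these sheets equilibrate fully.

The weakness is that the available readout reports a preliminary condition, while the goal lies several steps beyond it. Whatever meets that condition but cannot complete the rest is wrongly counted as a success. Biochemists face this with cohesin, a protein ring that is loaded around DNA. A half-finished complex withstands their cold washes just as a finished one does, so loading is overestimated.

Here, excluding dye is the preliminary condition, and dividing and secreting are the remaining steps. All three containers might pass, and the group might bank sheets that cannot do their job. In stem cell hydrogels, high viability at one day can precede delayed death, stalled growth and reduced secretion, probably owing to rapid cooling. Whether fibroblast sheets behave similarly needs testing.

Because identically rated containers can differ about threefold in cooling time, the group should first measure each curve. It should place a logging probe in a dummy vial of medium, load the other slots as intended, and reproduce the whole procedure about four times. It should select a container that reproducibly takes near 30 minutes from −10 to −40 °C, and keep its load, starting temperature and position constant. Finally, it should compare pilot sheets with unfrozen ones at 24 and 96 hours, adopting the procedure only if viability holds, total cells increase and VEGF accumulates.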